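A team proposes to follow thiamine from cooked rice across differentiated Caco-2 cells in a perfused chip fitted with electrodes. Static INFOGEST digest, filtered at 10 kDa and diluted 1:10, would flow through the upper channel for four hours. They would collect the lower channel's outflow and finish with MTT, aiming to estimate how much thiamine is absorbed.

What could mislead them?

On inserts, such digests reduce transepithelial resistance within 2–4 hours, usually without failing MTT. In chips, too, leakage might resemble absorption.

What should they change?

They should filter at 3 kDa, keep 1:10 and confirm thiamine recovery. Results vary across labs, so they must check their own digest and chips.

Which runs count?

Divide midway and final resistance by each chip's baseline, then by the equivalent ratio for medium-only chips. Keep runs where both values and viability reach 80% of control.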